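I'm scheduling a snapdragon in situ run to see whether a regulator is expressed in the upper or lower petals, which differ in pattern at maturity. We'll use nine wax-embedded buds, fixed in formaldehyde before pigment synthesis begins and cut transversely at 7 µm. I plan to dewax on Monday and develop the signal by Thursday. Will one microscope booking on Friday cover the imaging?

Imaging only at the end can waste information that has quietly survived the earlier treatments. Proteomics has a similar trap, in which stained tissue gets thrown out although its tagged proteins can still be recovered. In coloured snapdragon petals, magenta and yellow can persist in wax until dewaxing and later steps remove them, so those sections need a photography session beforehand.

For a signal to survive, though, it must be there to start with. Your buds will be fixed before they make pigment, so Monday's dewaxing has no colour pattern to take from you.

One booking will do. Dewax and hybridize as planned, then photograph the antisense and sense slides on Friday, identifying upper and lower petals by their positions in each bud.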